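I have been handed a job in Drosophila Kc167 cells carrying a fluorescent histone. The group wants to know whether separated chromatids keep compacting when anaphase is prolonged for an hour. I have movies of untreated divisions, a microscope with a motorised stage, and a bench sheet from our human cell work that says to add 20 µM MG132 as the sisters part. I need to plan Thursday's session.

First I must find how far ahead of anaphase these cells need the drug. Inhibition has to take hold after enough securin has gone for separation, but while some cyclin B remains. Addition at onset achieves that in human U2OS and RPE1 cells. Fly S2 cells, however, need roughly 30–60 minutes of lead, and simply exit if dosed at onset. That estimate rests on few cells and may not transfer to Kc167, so Thursday will be a pilot.

I will mark many metaphases in drug-free medium, take a baseline round, add MG132 to 20 µM and leave it in. Then I will revisit every position about every five minutes for at least two hours.

For each cell, I will plot outcome against onset time minus addition time. I want the interval between normal exits and the point when cells stop entering anaphase, where chromatids stay separated and condensed long after controls have re-formed nuclei. Future sessions will keep cells from that interval. The bench sheet applies only if it lies near zero.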